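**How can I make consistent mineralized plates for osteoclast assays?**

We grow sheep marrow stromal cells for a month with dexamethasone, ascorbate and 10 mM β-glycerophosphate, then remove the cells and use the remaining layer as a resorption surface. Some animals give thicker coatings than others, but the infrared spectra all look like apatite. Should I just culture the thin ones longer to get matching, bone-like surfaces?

**Best answer:** Waiting won't equalize them. Phosphate liberated from β-glycerophosphate depends on each culture's alkaline phosphatase, age and feeds, and it alters osteoblast markers too. Swap it for sodium phosphate at pH 7.4, starting at 3 mM. That dose comes from human cells, and reports conflict, so titrate it for sheep.

Apatite-like spectra can conceal nonspecific precipitate. Rinse spare wells without phosphate buffer, extract in 1 M HCl, and measure calcium with o-cresolphthalein complexone and phosphate with malachite green. Distrust coatings whose molar calcium-to-phosphate ratio falls well short of bone's 1.63.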